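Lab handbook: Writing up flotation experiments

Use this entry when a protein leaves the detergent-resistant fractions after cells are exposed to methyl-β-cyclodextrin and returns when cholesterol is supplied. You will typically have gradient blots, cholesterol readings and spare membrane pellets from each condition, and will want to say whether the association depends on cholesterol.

1. Measure phosphatidylcholine and sphingolipids alongside cholesterol in every pellet, because gentle treatment can deplete them while bulk cholesterol appears steady. Outcomes differ across laboratories, so check each cell type.
2. Calculate 1 − treated/vehicle using lipid per milligram of protein, since percentages shift when any class falls.
3. Attribute displacement to cholesterol only if it alone falls and add-back returns it and flotation to baseline. Rescue by itself may reflect compensation for other missing lipids.
4. Otherwise, report cyclodextrin sensitivity with reversal by cholesterol loading, and lower cholesterol independently to test its role.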